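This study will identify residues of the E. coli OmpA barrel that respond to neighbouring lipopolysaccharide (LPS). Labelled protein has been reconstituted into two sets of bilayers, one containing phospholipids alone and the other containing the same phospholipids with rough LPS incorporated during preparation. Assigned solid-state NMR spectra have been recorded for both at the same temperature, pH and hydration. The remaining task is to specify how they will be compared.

The LPS already shares a bilayer with the protein, so it does not have to disperse through water to reach its site. Rough LPS causes trouble when it is titrated into a soluble protein, where poor solubility can conceal real binding and smooth LPS is the better starting ligand. That obstacle is absent here. We will keep the rough-LPS samples and make the standard comparison.

1. We will reference and process both datasets identically, and confirm from the overall peak pattern that the barrel remains folded.
2. For resolved amides, we will calculate √(ΔδH² + (0.14ΔδN)²) between preparations.
3. A residue will count as perturbed if its change exceeds both twice the standard deviation of the changes and the uncertainty in its peak position.
4. Intensities will be normalised for protein content, with weakened or absent peaks reported separately.
5. Perturbed residues will be examined for clustering on the barrel.

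A cluster will be described as a candidate contact region, since altered lipid packing can also move peaks. We will infer neither an affinity nor a precise pose.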